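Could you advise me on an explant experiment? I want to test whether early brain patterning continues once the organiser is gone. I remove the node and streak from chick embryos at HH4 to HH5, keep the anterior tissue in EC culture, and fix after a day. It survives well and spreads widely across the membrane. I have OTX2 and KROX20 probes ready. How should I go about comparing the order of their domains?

Marker position reflects tissue movement as well as cell identity. Your excision splits the neural plate, and with space to spread, its halves can collide and extend backwards into the opening, putting OTX2 behind KROX20.

Start by clearing yolk and saline. Ease the sides together until they touch. Then use a soldering iron at about 250°C to dot a tight barrier around the entire explant, so the midline heals without inversion. Record orientation before incubating. No burn distance is established, so pilot one that holds the seam shut without scorching tissue.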